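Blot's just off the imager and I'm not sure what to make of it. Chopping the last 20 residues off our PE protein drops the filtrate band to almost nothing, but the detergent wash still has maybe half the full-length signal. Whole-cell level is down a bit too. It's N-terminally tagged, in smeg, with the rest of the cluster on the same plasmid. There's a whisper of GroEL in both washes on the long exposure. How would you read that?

My best bet is that the truncation has largely killed export, and that much of the remaining wash signal is protein the detergent pulled from inside the cells. If yours is a typical PE of about 100 residues, losing the last 20 probably removes or disrupts the YxxxD/E secretion motif, so check where the cut falls. I wouldn't call this half-normal surface export yet.

The GroEL suggests a little leakage in both strains, but whether that explains the band depends on the proportions. If the wash holds 1% of your GroEL and 20% of your PE, lysis alone won't account for it. Even then, a small or membrane-associated protein can be extracted more readily than GroEL.

The next possibility is that export continues at a reduced rate, with the surface filling first and little left over for the medium. Lower stability probably contributes too, given the weaker whole-cell band, but a modest drop would not by itself empty the filtrate.

First, rerun the samples you have at known culture equivalents beside a whole-cell dilution series, say 1, 3, 10 and 30%. Probe for the tag and GroEL at unsaturated exposures, and express each fraction as a share of that strain's total. Add RNA polymerase if you can, since some GroEL turns up in the mycobacterial capsule anyway.

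The deciding experiment is to run both constructs with the relevant EccC inactivated, on the plasmid if your cluster encodes it, or otherwise in the host. If the truncated protein's wash signal persists, it is background, so shorten the wash, reduce the detergent and rely on the filtrate. If it disappears, the truncation is still exported, and the tail affects efficiency or release.

Without that mutant, treat intact cells with proteinase K before the wash, with untreated and lysed controls. For the next construct, change just the motif tyrosine to alanine, which is less likely to disturb stability or PPE pairing. That may well clear both fractions for a PE protein, but check both before using it to define background, since some type VII motif mutants lose release into the medium yet stay detergent-extractable.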